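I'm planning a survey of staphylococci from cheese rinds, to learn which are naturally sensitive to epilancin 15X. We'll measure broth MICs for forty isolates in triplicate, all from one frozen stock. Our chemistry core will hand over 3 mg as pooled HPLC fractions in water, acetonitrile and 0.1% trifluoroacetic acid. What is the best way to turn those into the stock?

Every isolate will be judged against one preparation, and that preparation arrives with an ingredient from its purification. If such an ingredient persists and alters the activity of a test compound, the error runs through the entire survey, and replicates will agree without revealing it.

In your case, the acid leaves trifluoroacetate on the peptide's basic groups, where ordinary freeze-drying won't shift it. Epilancin 15X gives considerably higher MICs with it present, even at levels that don't affect growth directly. The mechanism is unknown, as is the size of the shift for your isolates, but you would risk calling sensitive ones tolerant.

Remove the trifluoroacetate before you make the stock. Add water to the fractions and lyophilize them, then dissolve the whole batch in about 9 mL of 2 mM HCl. Freeze it in liquid nitrogen and dry it overnight, which carries off TFA and leaves the chloride salt. Repeat the acid treatment at least twice more. After the last drying, dissolve in sterile water, determine the concentration, and freeze your aliquots.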